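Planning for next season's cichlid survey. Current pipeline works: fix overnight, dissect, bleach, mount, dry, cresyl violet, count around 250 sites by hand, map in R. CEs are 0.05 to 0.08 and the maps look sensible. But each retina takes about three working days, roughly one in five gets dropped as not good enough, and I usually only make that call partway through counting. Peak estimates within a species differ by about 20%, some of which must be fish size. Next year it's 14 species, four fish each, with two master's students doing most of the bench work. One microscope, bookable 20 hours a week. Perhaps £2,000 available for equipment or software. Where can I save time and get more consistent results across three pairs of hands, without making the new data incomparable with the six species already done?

Your biggest saving is rejecting poor retinas before counting. Keep the stain and counting criteria unchanged, since those protect comparability.

- Screen each slide for ten minutes at fixed central and peripheral sites, including the horizontal meridian, against written pass criteria. Reject it if cells are faint over the likely peak or streak, since they get missed even when the CE is good. Keep the other eye as a backup.
- Log why retinas fail. If it's patchy staining, suspect leftover vitreous, which can cling hardest centrally, and have the students practise removing it on spare eyes.
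- Process four to six retinas together, staggering batches so drying overlaps counting.
- Reanalyse your existing data using half to two thirds of the sites. Your CEs suggest about 150 would stay near or below 0.1, but check the maps survive and keep dense sampling at the peak.
- Have everyone count the same 30 fields, including old material, until you agree within about 5 to 10%. Repeat monthly, and split every species between counters, with slides coded.
- Plot peak density against body length and retinal area before treating the 20% as error, and recheck central staining in any low outliers. Standardise the frame and grid used for peaks, and record shrinkage.

At an illustrative six hours each, 56 retinas need 17 weeks of bookings. I'd therefore spend the money on good dissecting tools and, if your microscope lacks one, a camera for capturing stacks to count elsewhere. Validate that on two or three old retinas. Automated counting is unlikely to repay its setup on Nissl material this season.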